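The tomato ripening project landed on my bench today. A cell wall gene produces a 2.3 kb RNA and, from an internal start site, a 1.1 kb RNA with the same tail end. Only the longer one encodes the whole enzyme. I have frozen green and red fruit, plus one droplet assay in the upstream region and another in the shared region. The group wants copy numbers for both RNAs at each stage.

A long molecule should light up both assays in one droplet, provided its cDNA is a single piece. That rules out hexamers or a mix of my two reverse primers, which would create apparent short forms. Oligo(dT) would need separate validation. My key choice is one gene-specific primer immediately downstream of the shared amplicon, extended by SuperScript IV before partitioning.

If this were a two-region check of purified synthetic RNA, I'd try one-step with Poisson-corrected linkage, which can work at around 9 kb. Still, both approaches can pass off intact RNA as pieces, and labs get conflicting results without knowing why. My span is within the recipe's reach of nearly 3 kb, but its support is mammalian, so fruit needs checking.

Controls therefore come first. I want partial patterns below about 6% from full-length DNA. Then I'll compare a synthetic long transcript's Poisson-corrected intact fraction with electrophoresis to expose early enzyme stops. I'll also arrange a knockdown of the long form, after which short counts should stay level.

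I'll extract cold, mix by gentle pipetting, and aim for an integrity number above 9 at both stages. Otherwise, degradation in ripe fruit could resemble a promoter switch. About 500 ng of DNase-treated RNA goes into each reverse transcription, followed by serial dilution to bring positive droplets under 20%.

For each 20 µL, I need 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM per primer and 250 nM per probe, or 250 and 500 nM for probes sharing a dye. Then I'll generate droplets, seal and cycle.

With f as double positives over all droplets, −ln(1 − f) divided by droplet volume estimates the long concentration, which I'll correct for dilution. Shared-only droplets give the short form. If extra dilution lowers the long share, I'll suspect coincidence.

My report must say that conversion efficiency is unknown, molecules lacking the primer site are missed, and the outermost sequence is unverified.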